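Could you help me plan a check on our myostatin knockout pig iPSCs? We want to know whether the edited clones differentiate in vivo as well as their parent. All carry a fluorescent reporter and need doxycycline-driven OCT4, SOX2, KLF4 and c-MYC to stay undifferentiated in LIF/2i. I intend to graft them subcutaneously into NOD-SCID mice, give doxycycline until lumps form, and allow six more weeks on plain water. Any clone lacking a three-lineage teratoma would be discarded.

Those six weeks could make you discard a good clone. Tumors from doxycycline-dependent pig iPSCs can regress once the drug stops, even after seven weeks of induction. Shrinkage can begin in about three days and take a 10 mm tumor to half that within a week. The evidence is anecdotal, from just one line, but if yours behaves similarly you could blame the edit for tissue lost after withdrawal. Work out the timing in the parent first.

1. Inject 1.5 million cells per mouse and supply 2 mg/mL doxycycline in the drinking water for about seven weeks. Following this with one week off is workable, though not known to beat other schedules. Budget for tumors in only about half the mice.

2. Divide the tumor-bearing animals between continued doxycycline and plain water. Measure daily, because weekly checks could miss most of a decline.

3. Collect shrinking tumors within about a week, along with tumors still on the drug.

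4. Stain both groups for βIII-tubulin, smooth muscle actin and SOX17, counting only reporter-positive tissue. Look for neural histology too, since βIII-tubulin alone is weak support for ectoderm.

5. Set the schedule. If all three donor lineages appear on doxycycline, omit withdrawal. If tumors hold or grow on plain water, you can wait. If they shrink only off the drug, harvest promptly. In that case, try withdrawing as each nears 10 mm and collecting a week later, or sooner if it halves or reaches 5 mm. Timing by size has no proven advantage yet.

Then run the edited clones beside the parent under that schedule, keeping daily measurements after any withdrawal. Count a failure against a clone only when it recurs across enough mice to allow for poor take and the parent passes under the same conditions.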